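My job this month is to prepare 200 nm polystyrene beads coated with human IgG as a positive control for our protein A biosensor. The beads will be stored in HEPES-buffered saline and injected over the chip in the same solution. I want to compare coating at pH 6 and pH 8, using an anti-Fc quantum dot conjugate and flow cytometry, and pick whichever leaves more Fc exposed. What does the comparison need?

A labelling plateau measures how much of a probe binds in the medium where the labelling was done. That becomes a problem when a buffer reading is used to predict binding in blood. For corona IgG on polystyrene, antibody–quantum dot signal in 50% human serum is only about 5–20% of that in buffer, even after free IgG is depleted.

My beads, however, go from HEPES-buffered saline in the tube to HEPES-buffered saline on the chip. They never meet serum, so whatever serum does to particles or probes has no bearing on them. Washing and labelling in buffer measures the condition I will use.

That leaves a straightforward procedure.

1. I'll coat beads at each pH, wash away unbound IgG and resuspend both preparations in the running buffer.
2. I'll put the scatter threshold above free conjugate. Then I'll try beads at 0.5 mg/mL, going higher if their side scatter doesn't clear background.
3. I'll bring both preparations to that same concentration. This needs the most care, because each event adds up the fluorescence of many beads. Unequal losses during washing could pass for a difference in coating.
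4. I'll add a range of conjugate concentrations to each preparation and mix for an hour at 37 °C. Every concentration gets a blank containing only conjugate and buffer.
5. I'll read the samples with no further wash, subtract the blanks and check that both curves flatten. If either is still climbing, I'll extend the range.
6. I'll compare the plateaus across replicate coatings and record them as anti-Fc binding in HEPES-buffered saline.

There is no reason to buy depleted serum or to add serum-exposure controls. I'll label in buffer as usual and take the preparation with the higher plateau to the chip, where I can measure its protein A response directly.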